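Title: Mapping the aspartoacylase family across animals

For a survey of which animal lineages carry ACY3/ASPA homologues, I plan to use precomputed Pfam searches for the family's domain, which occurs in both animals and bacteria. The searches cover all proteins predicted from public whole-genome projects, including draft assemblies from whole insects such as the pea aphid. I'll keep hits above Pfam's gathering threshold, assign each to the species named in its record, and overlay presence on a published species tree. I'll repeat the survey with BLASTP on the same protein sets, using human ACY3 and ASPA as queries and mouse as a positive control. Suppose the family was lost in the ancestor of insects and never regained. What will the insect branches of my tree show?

Imagine the finished tree shows the family in several insects, while mouse is positive and both searches ran properly. The step those checks cannot see is assigning each protein to the species in its record. That name identifies the sequencing project, and whole insects bring gut bacteria, symbionts and surface microbes whose DNA can remain in draft assemblies and be annotated as insect genes. Aphids are well known for their bacterial partners.

This matters here because the Pfam family includes bacterial aspartoacylases and succinylglutamate desuccinylases, the latter common in enterobacteria and their relatives. A contaminant would be a true family member and pass the gathering threshold comfortably. Not every symbiont carries one, particularly those with reduced genomes, but a single contig is enough to turn a species positive. Across many drafts, some such hits are likely.

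BLASTP searches the same mislabelled proteins, so agreement would not establish their origin. It may miss the more distant bacterial members, leaving Pfam-only positives that look like divergent insect genes. Mouse shows only that you can detect a real homologue.

Even with a complete ancestral loss, I would therefore expect mostly empty insect branches with a few scattered false presences, concentrated in draft assemblies. Pea aphid is a candidate, though I can't predict that particular hit. Read literally, the pattern would suggest ancestral retention with repeated losses, or horizontal reacquisition.

Before scoring any insect as positive, search its hit against a database that includes bacteria and place it in a gene tree. Then inspect the scaffold for introns, neighbouring insect genes, and GC content and read coverage matching the host. An intronless gene among bacterial neighbours, closely matching a bacterial protein, should be scored as contamination. Once those are removed, the insect branches should be uniformly empty, consistent with a single loss.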